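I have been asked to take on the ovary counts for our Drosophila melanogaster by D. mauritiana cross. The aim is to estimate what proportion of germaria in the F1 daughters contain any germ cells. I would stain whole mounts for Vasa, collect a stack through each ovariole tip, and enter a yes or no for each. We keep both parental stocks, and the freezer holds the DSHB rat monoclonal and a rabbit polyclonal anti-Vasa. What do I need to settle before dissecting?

These daughters carry vasa alleles from two species, and my antibody might see the product of only one. That matters in a close relative of this cross. In daughters of melanogaster Hmr^2 mothers and simulans w.501 fathers, the rat monoclonal, which does not recognize simulans Vasa, misses germ cells from the germarium through stage 3. Older chambers stain anyway, so I can't take comfort from a bright ovariole with a dark tip.

Whether mauritiana hybrids behave the same way isn't established, but a cross-reactive antibody would spare me the question. I'll try our polyclonal on germaria from both parental stocks, starting at 1:500 after 30 minutes in 3.7% formaldehyde. If both stain, I'll score with it and set the microscope on hybrid germaria.

Otherwise, I'll stain a few hybrid and pure melanogaster ovaries together with the monoclonal and anti-alpha-spectrin, and inspect cells containing spectrosomes or fusomes. Reliable Vasa in both means I keep the monoclonal. No signal in either means I repair the protocol. Signal missing only from the hybrid cells means I order another antibody.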